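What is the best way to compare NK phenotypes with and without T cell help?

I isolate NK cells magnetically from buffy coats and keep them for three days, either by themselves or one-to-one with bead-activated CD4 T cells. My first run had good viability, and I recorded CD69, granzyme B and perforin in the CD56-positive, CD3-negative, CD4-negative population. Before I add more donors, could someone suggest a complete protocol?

The most important change is to tag your NK cells before they meet the T cells. Brief encounters can leave CD3 on them, sometimes on as many as two in five, and after three days the main NK population may be CD4-dim. Your present gate therefore compares nearly all NK cells in one well with a selected subset in the other, probably the less stimulated subset.

1. Test the purity of each isolation. Leftover T cells would carry the tag as well.
2. Treat the NK cells with 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash carefully. Avoid FITC antibodies, and use less dye if toxicity or spillover appears.
3. Distribute the same tagged suspension into solo and mixed cultures. Plate untagged NK cells to test the dye's influence, and untagged T cells on their own.
4. On day three, pipette with EDTA to release attached cells. Stain for viability, CD56, CD3, CD4 and your three readouts.
5. Select viable single cells, then everything on the positive side of the gap in CFSE signal. Make sure proliferation has not closed that gap. Confirm CD56, but leave CD3-positive and CD4-dim cells in the denominator throughout.
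6. Look over the tagged CD3-positive events. Expect NK markers, single-cell scatter and CD4 well below T cell levels. Suspect conjugates if they are as bright as T cells and have greater pulse width. Your T-only sample should be almost absent from the gate.
7. For each donor, give the fraction f that your former gate excludes. Its error is f × [P(retained) − P(excluded)], where P is the percentage positive for a readout.

That last step matters because the evidence covers few donors, transfer has been seen directly only for CD3, and the activation bias is inferred. Also, granzyme B and perforin may dip even as killing improves, so a modest decline does not by itself mean your gating failed.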